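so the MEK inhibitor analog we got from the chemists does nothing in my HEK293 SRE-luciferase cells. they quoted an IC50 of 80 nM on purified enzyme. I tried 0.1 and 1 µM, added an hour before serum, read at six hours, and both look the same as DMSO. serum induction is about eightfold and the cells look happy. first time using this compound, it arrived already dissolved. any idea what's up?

My first guess is that too little is getting into the cells. An 80 nM enzyme IC50 can easily become several micromolar with poor permeability or serum binding.

Try 0.3 to 30 µM with matched DMSO, alongside 10 µM U0126 or 100 nM trametinib, and blot for phospho-ERK ten minutes after serum. The blot matters because serum also drives SRE through RhoA and MRTF, bypassing MEK. If phospho-ERK drops but luciferase doesn't, stimulate with EGF or PMA instead.

If only the known inhibitor works, check the stock for precipitate and ask the chemists to confirm its concentration and integrity by LC-MS. A good stock that fails at 30 µM probably isn't cell active.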